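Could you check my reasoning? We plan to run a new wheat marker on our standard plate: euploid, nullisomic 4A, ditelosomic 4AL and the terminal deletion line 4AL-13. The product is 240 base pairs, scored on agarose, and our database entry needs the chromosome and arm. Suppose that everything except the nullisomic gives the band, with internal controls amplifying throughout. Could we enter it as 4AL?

A positive from a stock defined by what it lacks makes me pause, because such stocks can have unsuspected contents. Hamster cells without a human receptor can still receive particles targeted to it, probably by way of their own version.

Indeed, 4AL-13 conceals a fragment from near the arm's tip, and your band could come from it. That misleads anyone who takes retention to mean a proximal position without consulting lines broken farther out.

But the mistake needs a claim about position within the arm, and you are making none. Loss in the nullisomic identifies chromosome 4A, and presence in the ditelosomic identifies its long arm. Whether the target sits near the centromere or on the retained fragment, the answer is the same. Run the plate as planned and, given that pattern, enter 4AL.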